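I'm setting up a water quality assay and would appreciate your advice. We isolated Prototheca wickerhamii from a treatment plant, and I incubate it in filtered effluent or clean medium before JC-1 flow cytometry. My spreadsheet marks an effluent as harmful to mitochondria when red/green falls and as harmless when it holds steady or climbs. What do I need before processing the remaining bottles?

A climbing JC-1 ratio can accompany a depolarizing treatment in P. wickerhamii, as it has with CCCP, so your spreadsheet could pass harmful water. Nobody knows how widely this holds across strains. Check your isolate by staining several CCCP doses alongside vehicle and effluent samples. Read a fall as provisional depolarization only if CCCP clearly lowers background-corrected red/green relative to vehicle. Failing that, flag shifts either way as possible mitochondrial disturbance with no direction assigned, and don't just swap the labels. Drop "harmless" regardless, since a steady ratio can hide injury.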